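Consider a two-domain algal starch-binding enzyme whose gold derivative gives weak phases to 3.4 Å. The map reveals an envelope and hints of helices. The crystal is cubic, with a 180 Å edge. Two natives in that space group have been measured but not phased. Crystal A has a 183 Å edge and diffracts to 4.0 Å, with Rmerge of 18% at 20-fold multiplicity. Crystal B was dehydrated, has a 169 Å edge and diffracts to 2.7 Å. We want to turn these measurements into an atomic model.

Diffraction samples the molecule's Fourier transform at points set by the lattice. A different cell samples different points, so a second crystal constrains the phases, whereas a truly isomorphous one adds little.

Cross-crystal averaging exploits this by imposing ρ₂(Rx + t) = ρ₁(x) inside a mask, where ρ is density and R and t define one rigid operator. This requires the same molecular shape in both crystals and a nearly correct starting operator.

Crystal B retains (169/180)³ ≈ 0.83 of the volume, and such compression can move domains. A rotation θ displaces a point at distance r from the hinge axis by 2r sin(θ/2). For 20° and 15 Å, that is about 5 Å, enough to average a helix with solvent. No single operator repairs this, and our envelope cannot define one per domain. Crystal A differs by only 1.7%, so it probably preserves the shape while still sampling new points. The procedure follows.

1. Choose A first. Its Rpim ≈ Rmerge/√(multiplicity − 1) is about 4%. Check its outer-shell I/σ too.
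2. Density-modify the gold map, place tentative helices and mask them.
3. Average in DMMULTI with consistent indexing and only A's amplitudes and sigmas. Start from the same orientation and position relative to the symmetry axes, and refine the operator.
4. Look for new connections and secondary structure, and assign the domains. Side chains are unlikely.
5. Use each domain's averaged density as a separate molecular-replacement model against B, avoiding the errors of crude coordinates. A poor search suggests an internal hinge.
6. Check that any borderline hit, with a Z-score near 6, adjoins the confidently placed domain.
7. Phase from the combined solutions, build only if both domains become interpretable, and confirm with Rfree.

Practical evidence for this order is thin, and the percentages are not thresholds. Comparing maps averaged with each partner tests the choice.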